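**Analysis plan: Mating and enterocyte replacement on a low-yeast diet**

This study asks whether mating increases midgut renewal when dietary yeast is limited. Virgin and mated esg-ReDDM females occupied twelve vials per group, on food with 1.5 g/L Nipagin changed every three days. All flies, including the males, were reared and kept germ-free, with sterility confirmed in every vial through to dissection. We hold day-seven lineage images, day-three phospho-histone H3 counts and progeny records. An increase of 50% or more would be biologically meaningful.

The natural first analysis is to divide mean renewal in mated females by mean renewal in virgins, and that is the analysis we will use.

This ratio can mislead in conventionally reared flies. Virgin vials may develop microbial slime, probably for lack of larvae working the food, and the resulting stress raises control renewal and conceals the mating response. Our flies and vials were sterile throughout, so that cause is absent. There is no reason to repeat the work with extra Nipagin or more frequent transfers.

The analysis will proceed as follows.

1. We will use the progeny records to confirm that mated vials produced larvae and virgin vials did not. Vials failing this check, and guts torn within the scoring region, will be excluded and tallied by group.
2. A scorer unaware of group will count new and total enterocytes in the same posterior midgut region of each fly. The replacement fraction is the new count divided by the total.
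3. We will average these fractions within each vial. Flies housed together share an environment, so each group has at most twelve independent replicates.
4. We will divide the mean of the mated vials by the mean of the virgin vials and obtain a 95% confidence interval by resampling whole vials within groups. Absolute values and their difference will also be shown, because ratios become unstable when the denominator is near zero.
5. We will treat mitoses per midgut in the same way, as a secondary outcome reflecting division on day three.

An interval wholly above 1 will support increased renewal after mating. An upper limit below 1.5 will rule out an increase of the size we defined as meaningful. An interval containing both 1 and 1.5 will be reported as inconclusive. Conclusions will apply to germ-free females on this diet over the period sampled.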